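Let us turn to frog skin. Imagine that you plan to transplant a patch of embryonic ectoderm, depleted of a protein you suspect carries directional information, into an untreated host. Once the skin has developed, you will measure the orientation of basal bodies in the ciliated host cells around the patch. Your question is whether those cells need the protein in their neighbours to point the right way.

The usual approach is to score every surviving transplant and blame any turning on the missing protein. But that assumes the transplant itself does nothing.

In Clytia jellyfish embryos with Wnt3 confined to a local source, that assumption fails. Poorly integrated grafts form protruding rosettes and act as aboral poles without any candidate knockdown. Host cells point towards them from all around. Knocking down Strabismus or Flamingo gives a different picture, with only aboral neighbours reversed, and only away from the Wnt source.

We cannot simply carry those patterns over to frogs. However, mechanical forces do orient polarity in frog skin, so you have good reason to check.

Prepare control transplants that differ only in lacking the knockdown. Before measuring orientation, take actin stacks without squashing the embryos, and compare each patch in side view with unoperated skin. Count bulges, rosettes and stretched border cells in both groups. Then see whether host cells turn around bulging controls, and whether they stay normal around flush ones. Credit your protein only with the difference between flush knockdown patches and flush controls in matching positions.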